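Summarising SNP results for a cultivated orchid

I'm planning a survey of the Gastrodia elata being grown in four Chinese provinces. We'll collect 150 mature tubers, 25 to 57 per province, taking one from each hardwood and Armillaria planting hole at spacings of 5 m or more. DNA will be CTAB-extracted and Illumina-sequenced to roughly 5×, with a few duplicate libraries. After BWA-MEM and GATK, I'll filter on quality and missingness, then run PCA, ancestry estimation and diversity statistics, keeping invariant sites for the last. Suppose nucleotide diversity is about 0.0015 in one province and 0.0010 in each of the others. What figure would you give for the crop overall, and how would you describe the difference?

Let's start with what we are sampling. Growers multiply Gastrodia from daughter tubers as well as seed, so holes 5 m apart can contain clones or siblings. That can produce tight PCA and ancestry clusters, but nucleotide diversity is an average over pairs and is much less sensitive. If we had ten equally common inbred lineages, repeats would lower it by only about 10%. To lose a third, we would need roughly three lineages dominating each of three provinces. Even then, we would be correctly describing a narrow planted crop, provided the farms are representative. Kinship estimates, calibrated against our duplicate libraries, will show whether that is the explanation.

Next, at 5× we will miss some heterozygotes and rare alleles. This can lower the absolute values, but a 50% contrast would need a substantial difference in depth or filtering between provinces, which is unlikely with shared processing. Keeping invariant sites gives us the right denominator.

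Now we can do the arithmetic. Weighting provinces equally gives (0.0015 + 3 × 0.0010)/4, or about 0.0011. Weighting by sample size gives 0.0011 to 0.0012, depending on which province is the diverse one.

So we would report about 0.0011 as mean within-province diversity, or roughly one difference per 900 bases. For total crop diversity, we should calculate across all 150 tubers together, which will give a similar figure if provinces share stock and a higher one if they have diverged. We would describe one province's sampled crop as about 50% more diverse, an extra 0.5 differences per kilobase, without inferring that it is a centre of origin.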